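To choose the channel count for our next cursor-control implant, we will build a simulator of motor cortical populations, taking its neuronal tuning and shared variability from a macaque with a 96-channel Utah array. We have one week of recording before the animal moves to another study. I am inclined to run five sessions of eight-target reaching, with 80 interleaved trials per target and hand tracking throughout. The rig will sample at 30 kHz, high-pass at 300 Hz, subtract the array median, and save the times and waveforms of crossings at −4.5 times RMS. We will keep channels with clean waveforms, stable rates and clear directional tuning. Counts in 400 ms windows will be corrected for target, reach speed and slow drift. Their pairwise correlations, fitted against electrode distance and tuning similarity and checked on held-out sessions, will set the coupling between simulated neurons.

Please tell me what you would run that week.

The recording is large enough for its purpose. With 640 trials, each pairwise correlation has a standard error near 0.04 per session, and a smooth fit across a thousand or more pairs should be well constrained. Precision will not help, though, if the correlations are partly electrical. What besides shared firing could make two electrodes cross threshold together? The median removes only what the whole array shares, so background common to a patch of electrodes could survive and add the same events to several channels. If a tenth of events were shared artifacts, a true correlation of 0.10 would read about 0.19. Most waveforms would still look clean, and held-out sessions would repeat the error. I cannot tell whether this array is affected, but snippets alone would not let us redo detection after the animal leaves.

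I would run the five sessions while saving continuous 30 kHz voltage. Offline, I would estimate the channel covariance from spike-free stretches, whiten across channels and then threshold. From the first evening, I would compare coincidences within half a millisecond against chance, about 3% at 30 spikes per second, before and after whitening. The whitened counts would set the coupling once any excess had largely gone with firing rates preserved.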